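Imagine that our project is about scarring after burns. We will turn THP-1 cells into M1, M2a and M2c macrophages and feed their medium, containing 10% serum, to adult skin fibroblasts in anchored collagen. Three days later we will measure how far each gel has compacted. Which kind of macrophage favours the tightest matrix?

Each gel responds to whatever accumulated between medium changes. For one monocytic line at least, the first day of polarisation yields medium that ranks compaction M1 lowest and M2c highest. Collect after the customary washout, and no clear ranking remains. But early medium also carries the stimuli, and LPS with IFN-γ shifts compaction directly. Should only early medium separate our subsets, beyond what stimuli alone do, we can rebuild its secreted factors without them. So we will run both days' media beside plain medium and cell-free stimulus controls, keeping serum equal.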